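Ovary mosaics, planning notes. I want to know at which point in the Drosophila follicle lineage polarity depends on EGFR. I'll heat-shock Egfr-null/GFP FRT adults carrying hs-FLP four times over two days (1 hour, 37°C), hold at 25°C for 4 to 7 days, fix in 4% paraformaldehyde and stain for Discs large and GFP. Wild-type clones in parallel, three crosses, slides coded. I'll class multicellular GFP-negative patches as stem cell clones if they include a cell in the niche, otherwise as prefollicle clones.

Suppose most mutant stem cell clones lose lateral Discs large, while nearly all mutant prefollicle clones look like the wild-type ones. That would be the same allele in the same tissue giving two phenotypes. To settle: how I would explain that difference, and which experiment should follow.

The two classes differ in when EGFR was lost. A stem cell clone continually produces cells that pass through the earliest steps without it, whereas a prefollicle clone descends from a cell that had the receptor while leaving the niche.

The main alternative is that inherited receptor protects prefollicle clones. Both classes, however, were induced at least four days earlier, and a patch of eight to sixteen cells has diluted its founder's supply roughly tenfold before any degradation. Persistence could protect the first divisions, blurring the timing, but is unlikely to sustain large patches for days.

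Classification is also imperfect, because a mutant stem cell that leaves the niche produces a patch scored as prefollicle. That would tend to add abnormal patches to the prefollicle class, weakening the contrast. Finally, transient clones will generally lie in older follicles, so recovery or elimination of abnormal cells could make them look normal. This would matter if defects in stem cell clones also vanished at those stages, which the same slides can show.

The likeliest explanation is that EGFR acts in the stem cell or its immediate daughters to establish polarity, which later cells maintain without it. The next experiment is to stain these mosaics for diphosphorylated ERK alongside Discs large, comparing matched stages and adding a two-to-three-day harvest to catch young prefollicle clones. The model predicts strong activity in wild-type stem cells, less in prefollicle cells, and loss in Egfr-null stem cells.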